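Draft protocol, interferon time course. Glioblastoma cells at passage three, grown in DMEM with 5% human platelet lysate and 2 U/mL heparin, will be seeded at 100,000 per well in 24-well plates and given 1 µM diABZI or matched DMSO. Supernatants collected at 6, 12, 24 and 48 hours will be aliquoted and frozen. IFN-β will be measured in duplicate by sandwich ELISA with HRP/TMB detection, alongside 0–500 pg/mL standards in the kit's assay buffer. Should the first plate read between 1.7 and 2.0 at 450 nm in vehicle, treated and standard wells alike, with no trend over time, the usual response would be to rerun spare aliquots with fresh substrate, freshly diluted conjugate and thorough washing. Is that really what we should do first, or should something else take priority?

The standards are the most informative wells here. They contain only kit buffer and recombinant IFN-β, so if even the zero reads near 1.8, colour is forming without any help from your cultures.

Platelet lysate is the tempting suspect, since it brings human immunoglobulins that could bridge the capture and detection antibodies, and heparin could alter nonspecific binding. But the antibodies in the standard wells never encounter either one. The same goes for diABZI, DMSO and any peroxidase activity released by dying cells. Constitutive interferon secretion could raise the vehicle wells, but it could not raise the zero standard. Carryover from samples during washing is conceivable, though it would tend to give patchy readings, and a badly diluted standard would leave the zero low.

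What every well does receive is the same blocking, detection reagents, washes and substrate. TMB turns over wherever it finds active HRP, whether or not that enzyme is held there by interferon. Conjugate that is too concentrated or poorly washed out would therefore colour the whole plate, as would substrate already oxidized or contaminated. Overlong development could add to that background, but would not normally erase the whole standard curve. The usual rerun addresses the likeliest of these shared causes.

Could waiting for it cost you anything? The supernatants are frozen in aliquots, so you can repeat the assay without refreezing them or repeating the time course. The missing time trend is no reason to change the dose or the cells either, because a plate that cannot distinguish 0 from 500 pg/mL could not have shown one.

I am confident that the usual response is the right first step, although the readings cannot identify which shared component failed. Rerun with fresh substrate, freshly diluted conjugate and thorough washing. Try those reagents on a strip of standards including the zero first, and thaw the spare aliquots once it gives a low blank and a graded curve.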